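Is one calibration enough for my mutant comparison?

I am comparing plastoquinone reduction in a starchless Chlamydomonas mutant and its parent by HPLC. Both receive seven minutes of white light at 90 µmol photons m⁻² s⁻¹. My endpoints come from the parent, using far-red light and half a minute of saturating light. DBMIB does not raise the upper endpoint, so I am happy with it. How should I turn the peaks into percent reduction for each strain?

Your samples spend seven minutes in the light, while your upper endpoint gets only half a minute. That gap matters more than the difference in brightness suggests. The short exposure saturates the readily accessible plastoquinone (PQ), which is all your DBMIB check supports. Over minutes, plastoquinol probably exchanges with stored PQ, so modest light can leave some two-thirds of the total reduced when the endpoint reaches only about half.

Compare the strains primarily by F = PQH₂/(PQ + PQH₂), where PQH₂ is plastoquinol. To get it, load 10–15 million cells per glass-fiber filter, illuminate both strains there for the same time, and grind in dry-ice-cold ethyl acetate without interrupting the light. Split the extract and treat one aliquot with 5 mM NaBH₄. The untreated PQH₂ peak divided by the treated peak is F.

Each strain and growth condition also needs its own endpoints. Measure F_red after 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, with and without 5 µM DBMIB added one minute before. Measure F_ox after ten minutes of light above 700 nm at 50 µmol m⁻² s⁻¹, with and without 20 µM DCMU. Two hours of dark anoxia and dark aeration should roughly reproduce the upper and lower endpoints, respectively. Skip qL as a cross-check, because this fluorescence measure can miss substantial PQ reduction.

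Publish F, the endpoints, and the lamp spectrum, intensity and exposure time. After those, give 100 × (F − F_ox)/(F_red − F_ox), including endpoint uncertainty, since dividing by about 0.3 magnifies errors. Call it an index. A value over 100% means reduction beyond the calibrated pool and should stay in your dataset unchanged.

The storage explanation rests on indirect evidence, and your mutant may behave differently. If either strain overshoots, collect a time series that includes total PQ per cell to distinguish gradual recruitment from new synthesis.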